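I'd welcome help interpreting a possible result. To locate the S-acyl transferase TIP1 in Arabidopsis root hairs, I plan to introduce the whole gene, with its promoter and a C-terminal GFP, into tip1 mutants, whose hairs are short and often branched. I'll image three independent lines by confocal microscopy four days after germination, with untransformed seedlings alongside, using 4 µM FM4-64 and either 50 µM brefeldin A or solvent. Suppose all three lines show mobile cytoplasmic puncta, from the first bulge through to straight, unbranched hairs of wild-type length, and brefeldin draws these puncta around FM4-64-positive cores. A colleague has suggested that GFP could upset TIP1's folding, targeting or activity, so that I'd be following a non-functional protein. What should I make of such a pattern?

I'd start with what your colleague's suggestion predicts. A C-terminal GFP could disturb a membrane enzyme or mask a sorting signal, but an inactive fusion would leave tip1 hairs short and branched. Your fusion is the only source of intact TIP1, and the hairs are straight, unbranched and of wild-type length in three independent lines. Any impairment is therefore too small to matter for hair growth, in the very cells you are imaging.

Could a small, unseen pool do the rescuing while the visible GFP sits somewhere irrelevant? That would require most of the protein to be cleaved or misdirected. I'd expect free GFP to fill the cytosol and nucleus, and misfolded membrane protein to remain in the endoplasmic reticulum or be degraded. Neither readily gives mobile puncta that reorganise with brefeldin. The native promoter also makes gross overexpression less likely, so I see no good reason to favour this explanation. Your untransformed seedlings will cover autofluorescence.

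Then I'd consider what the brefeldin pattern identifies. In Arabidopsis roots, the drug gathers trans-Golgi network and early endosomal membranes, labelled by internalised FM4-64, into a core, while Golgi stacks cluster around the outside. A protein living mainly in the trans-Golgi network should merge with the dye. Puncta surrounding it are behaving like Golgi stacks, which also fits their movement in untreated hairs.

I would read this as a functional TIP1-GFP fusion residing mainly in the Golgi, from bulge formation through hair elongation. The rescue answers your colleague's objection, although it needn't mean that catalytic activity is exactly wild type. You can report that the fusion complements the tip1 root hair defect and labels mobile, Golgi-like compartments surrounding brefeldin bodies. Colocalisation with a Golgi marker would make the compartment assignment definitive.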